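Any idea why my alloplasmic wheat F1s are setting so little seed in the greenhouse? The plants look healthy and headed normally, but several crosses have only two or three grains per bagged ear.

My best bet is that the males in those crosses aren't fully restoring fertility in the alien cytoplasm, particularly if other crosses set well on the same bench. In order of likelihood, I'd consider these causes:

1. Restoration is weak or absent. Look for thin anthers that shed little. With timopheevii cytoplasm, most ordinary wheats don't restore, so use a proven restorer, ideally with several Rf genes. With kotschyi, most do, but avoid 1RS.1BL males.
2. Greenhouse stress has damaged the pollen. Suspect this if normal-cytoplasm wheat also sets badly. Aim for about 20 °C days and 15 °C nights from stem extension, with good light and steady watering.
3. The bags are too hot or damp. Use breathable ones and tap them at flowering.
4. Female fertility is also poor, mainly a risk in wide crosses or with chromosomally unstable parents. Backcross and select fertile plants.

To separate these, stain pollen from late tillers with iodine, hand-pollinate a few ears with good pollen, and bag a normal cultivar alongside. Poor pollen, good crossed set and a fertile control point to restoration. Poor crossed set suggests a female problem.

Keep the grains you have, and backcross any remaining ears if you need to save the material. Next sowing, include the same crosses in normal cytoplasm to see whether the cytoplasm is involved. If yours is kotschyi, even a working restorer on 1BS can give a nearly sterile F1, so before writing off a male with that arm, pollinate the F1 with a 1RS.1BL maintainer and see whether progeny carrying 1BS regain fertility.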